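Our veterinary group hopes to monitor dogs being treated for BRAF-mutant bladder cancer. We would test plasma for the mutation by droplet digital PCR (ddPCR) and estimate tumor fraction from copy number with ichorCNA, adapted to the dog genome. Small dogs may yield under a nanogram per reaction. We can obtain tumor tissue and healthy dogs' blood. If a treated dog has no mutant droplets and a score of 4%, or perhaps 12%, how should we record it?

A quick report could declare both dogs clear, or assign both a tumor burden that is really background. In human RAS/BRAF-mutant colorectal cancer with liver metastases, some ddPCR-negative plasma scores above 5%. In some human datasets, low-burden scores also flatten near 5%, while in many they go lower. Whether dogs follow suit is something your first batch should examine.

1. Build your normalization panel from healthy dogs, holding a few others back as test samples.

2. Sequence those alongside affected dogs with low but positive ddPCR results. Healthy animals alone can give too optimistic a floor.

3. Plot ichorCNA against mutant allele fraction, inspecting fractions under about 5% separately. If the scores form a shelf, record values on it as unquantifiable. If they continue downward, apply no 5% cutoff. This determines how to read your 4% dog. A zero never certifies a dog as tumor-free.

4. For negatives well above the floor, estimate the chance that no mutant molecule entered the reaction as exp(−300 × nanograms × expected allele fraction). The 300 is human genome copies per nanogram, which is slightly conservative for dogs. A 12% tumor fraction implies an allele fraction near 0.06 if the mutation is diploid and heterozygous. With 0.1 ng, the chance is about one in six, so repeat with more DNA. With 1 ng, it is negligible.

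5. Look in that plasma for the gains and losses of the dog's own tumor, or for a second mutation. Another program agreeing on the same reads is not independent evidence.

The veterinarian writes back, "Why would ddPCR miss that much DNA? Do we need to know before starting?"

Too little input or shedding cells that lack the mutation could explain it, and the score could also be background. You needn't know beforehand, because these steps address all three. Start the calibration batch, then record matches as supported misses and other conflicts as unresolved.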